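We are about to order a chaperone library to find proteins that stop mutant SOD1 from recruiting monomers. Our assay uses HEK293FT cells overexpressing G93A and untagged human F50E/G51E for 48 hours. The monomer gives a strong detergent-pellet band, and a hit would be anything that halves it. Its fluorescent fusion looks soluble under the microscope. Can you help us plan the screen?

Hold the order until you know whether that band needs G93A. Although well folded when purified, this monomer pellets by itself about as heavily as A4V under your conditions, however soluble its fusion looks. Your hits could simply be chaperones that keep the monomer soluble.

Run your exact assay on untagged monomer alone at matched expression, with separate wild-type and A4V standards, and calculate pellet signal over supernatant signal. Proceed only if the monomer resembles wild type. Otherwise, validate an independent measure of association before screening.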